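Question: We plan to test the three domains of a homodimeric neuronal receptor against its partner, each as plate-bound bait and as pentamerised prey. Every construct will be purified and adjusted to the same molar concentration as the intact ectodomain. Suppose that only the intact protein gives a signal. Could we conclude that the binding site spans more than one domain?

Best answer: Poor expression is the usual objection, but your matched concentrations dispose of it. What troubles me is inferring cooperation between parts from their separate failures. Dismantling a complex changes its assembly as well as its content, and either change can abolish a signal. Your domains could lose dimerisation in both orientations, making a self-contained site look like a composite one.

You could report only that binding was not detected in that assay. A domain that is negative both ways can still show near-intact affinity when immobilised for surface plasmon resonance (SPR). The evidence is narrow, and the dimer explanation is unproven.

Run SPR on all three negatives alongside the intact ectodomain, captured in equimolar amounts with a tag-only reference. Inject freshly gel-filtered monomeric partner at 0.1 to 10 times the intact KD. Specific, saturable binding of comparable affinity locates the main site. If none binds, check folding and oligomeric state, then try adjacent pairs and forced dimers.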